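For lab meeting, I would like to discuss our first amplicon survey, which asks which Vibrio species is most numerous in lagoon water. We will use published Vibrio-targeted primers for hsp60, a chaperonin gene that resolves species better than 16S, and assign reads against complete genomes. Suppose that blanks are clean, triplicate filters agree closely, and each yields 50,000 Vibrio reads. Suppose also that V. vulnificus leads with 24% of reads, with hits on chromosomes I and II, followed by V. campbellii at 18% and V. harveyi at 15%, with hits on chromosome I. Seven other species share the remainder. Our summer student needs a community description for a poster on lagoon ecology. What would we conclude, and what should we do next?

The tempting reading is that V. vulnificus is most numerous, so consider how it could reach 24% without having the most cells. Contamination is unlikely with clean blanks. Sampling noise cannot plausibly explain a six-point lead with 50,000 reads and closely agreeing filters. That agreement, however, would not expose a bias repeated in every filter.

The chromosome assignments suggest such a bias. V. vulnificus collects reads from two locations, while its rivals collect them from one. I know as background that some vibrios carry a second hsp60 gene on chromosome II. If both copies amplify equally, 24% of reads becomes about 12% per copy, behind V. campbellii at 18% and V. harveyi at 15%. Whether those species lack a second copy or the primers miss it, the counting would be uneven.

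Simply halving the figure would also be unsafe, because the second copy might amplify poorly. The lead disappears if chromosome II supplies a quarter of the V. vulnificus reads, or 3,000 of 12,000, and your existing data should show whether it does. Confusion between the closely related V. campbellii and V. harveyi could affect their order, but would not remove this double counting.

Yet removing the second copy would only tell you how many reads one locus produced, and your question is about cells. Species can also differ in extraction yield, chromosome copies per cell and primer match. With V. campbellii only 1.2 times as frequent as V. harveyi in the reads, even a mild difference could reorder them. The lagoon data cannot separate those effects from abundance, because no sample has a known composition.

I would therefore make such samples next. Combine counted cells of your ten species in one even and one uneven mixture, and filter, extract and sequence them exactly like the lagoon water. Use the even mixture to measure each species' relative read yield per cell, divide the field shares by those yields, and rescale. Trust the resulting order only if the same correction recovers the uneven mixture with errors smaller than the gaps between species. I expect V. vulnificus to fall, perhaps to around half its read share, although the size needs measuring.

For now, the student can write: "We detected ten Vibrio species. V. vulnificus, V. campbellii and V. harveyi gave the most hsp60 reads. V. vulnificus matched two loci and is probably overrepresented, so these data do not yet identify the most numerous species."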